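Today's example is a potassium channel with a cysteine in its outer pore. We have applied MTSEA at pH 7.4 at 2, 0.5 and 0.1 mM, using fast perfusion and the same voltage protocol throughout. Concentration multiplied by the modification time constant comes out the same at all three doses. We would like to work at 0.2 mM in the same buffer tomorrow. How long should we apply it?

Scaling by concentration fails when modification approaches a maximum rate, as it may if bound reagent must wait for the protein to expose its cysteine. The time constant then levels off, so its product with concentration climbs at high doses.

Our product stays constant all the way to 2 mM. That means the time constant plotted against inverse concentration passes through the origin, and tomorrow's dose lies inside the tested range. So use the ordinary bimolecular relation, τ = 1/(kC). Multiply the 2 mM time constant by ten, and apply reagent for four to five of those longer time constants.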